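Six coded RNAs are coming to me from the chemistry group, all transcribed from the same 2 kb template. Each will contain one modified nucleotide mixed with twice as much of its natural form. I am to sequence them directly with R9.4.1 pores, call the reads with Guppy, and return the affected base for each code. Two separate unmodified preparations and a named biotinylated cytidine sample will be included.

A table of total errors per base won't do this job. Biotin on C shows up largely at U, where pseudouridine also shows up, and m1A or m6A can leave the totals looking normal.

I need a rate for every position, mismatches / (matches + mismatches), set against the unmodified rate there. I'll take the difference, accepting that the best formula is still unsettled. For each code, I'll sort those differences and count bases among the hundred at either extreme. Whichever base is enriched at the high end over the low end becomes my candidate.

I must ask whether any tube could contain a 2′-O-methyl nucleotide. Ranking fails for those at partial substitution. Even at full substitution it recovers only A and U, misses G, and points to A when the answer is C.

I also can't assume that success on one template carries over to ours. The named sample should give C, with no comparable enrichment between the two controls. If either test fails, the set goes to mass spectrometry, as will any possible sugar modifications. Otherwise, I'll report the ranked candidates.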